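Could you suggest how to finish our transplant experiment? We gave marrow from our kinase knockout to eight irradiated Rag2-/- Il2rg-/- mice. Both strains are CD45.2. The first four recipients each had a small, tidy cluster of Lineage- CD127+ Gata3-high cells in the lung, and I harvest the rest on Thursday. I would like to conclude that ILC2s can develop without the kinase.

That cluster might belong to your hosts. This strain can carry its own immature lung cells with that phenotype, and CD45.2 cannot tell you their source. They lack ST2 and CD25, so add both antibodies on Thursday and count only double-positive cells within your Gata3-high RORγt- gate. Reports of this background are sparse and mixed, so check your own irradiated, untransplanted mice that day. Their final gate should be virtually empty, while wild-type marrow should fill it. Draw your conclusion only if knockout recipients clearly exceed background. Otherwise, sort and genotype the cluster first.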